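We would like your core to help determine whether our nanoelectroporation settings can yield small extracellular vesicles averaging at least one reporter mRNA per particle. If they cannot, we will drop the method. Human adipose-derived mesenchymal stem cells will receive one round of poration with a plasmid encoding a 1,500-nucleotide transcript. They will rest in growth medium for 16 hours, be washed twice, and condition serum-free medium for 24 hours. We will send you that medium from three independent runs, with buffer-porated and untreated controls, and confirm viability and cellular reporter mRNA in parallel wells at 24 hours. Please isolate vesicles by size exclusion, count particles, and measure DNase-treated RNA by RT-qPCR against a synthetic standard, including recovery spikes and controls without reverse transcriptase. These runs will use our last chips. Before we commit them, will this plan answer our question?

A false positive would most plausibly come from leftover plasmid, which DNase and the controls without reverse transcriptase should expose. RNA lost during extraction could give a false negative, but the spikes will measure that loss. Particle counting is imprecise and includes some material other than vesicles, although a twofold error matters only if the result lands near one copy per particle. The measurements should therefore describe the submitted medium reasonably well.

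Will that medium contain the vesicles that matter? It covers hours 16 to 40 after poration, and everything released earlier is discarded. Poration is a brief stimulus. Membrane injury and calcium entry promote vesicle release promptly, and a delivered plasmid can be transcribed within hours. The best-loaded vesicles could well leave during the rest period. Loading might also continue for days, but nothing in the plan shows which happens in these cells at these settings. Finding reporter mRNA in the cells at 24 hours would not settle it, since cells can retain a transcript after its export has declined.

If release is mostly early, the submitted medium will hold a few loaded vesicles diluted by a day of ordinary secretion. All three runs could agree on a value far below one, with healthy cells and every control behaving properly. The method would then be dropped even though an earlier harvest met the target, and no chips would remain to find that out. As written, the plan could support keeping the method, but could not safely support abandoning it.

The chips should be committed only once the first 16 hours of medium are included as a separate sample from every run and control. Because serum particles would swamp that count, the rest period should use vesicle-depleted growth medium, with a cell-free portion processed alongside to measure the remaining background. The later harvest can proceed unchanged. Whether either interval will reach the target is unknown, but low values in both would be a sound reason to stop.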